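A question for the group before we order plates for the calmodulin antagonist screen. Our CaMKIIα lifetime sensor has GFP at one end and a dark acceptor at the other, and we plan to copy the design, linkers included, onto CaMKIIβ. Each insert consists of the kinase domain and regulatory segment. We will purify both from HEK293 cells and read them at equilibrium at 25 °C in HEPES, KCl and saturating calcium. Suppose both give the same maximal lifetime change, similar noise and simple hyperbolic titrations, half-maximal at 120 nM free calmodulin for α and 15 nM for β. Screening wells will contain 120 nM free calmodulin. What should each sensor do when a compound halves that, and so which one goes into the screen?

With a hyperbolic response, the bound fraction is free calmodulin divided by the sum of free calmodulin and the half-maximal concentration. At 120 nM, the α sensor is 50 percent bound, and at 60 nM it is 33 percent bound. The β sensor goes from 89 percent to 80 percent. That is about 17 percent of the full lifetime range for α and 9 percent for β, whose tighter binding leaves it near saturation.

The kinase domains are enzymes as well as calmodulin binders, and autophosphorylation could trap calmodulin, but the buffer contains no ATP or magnesium. The inserts lack the association domain, so I do not expect holoenzyme assembly or energy transfer between neighboring subunits. The copied linkers could alter fluorophore geometry or affinity in β, but the stated amplitudes and titrations already include those effects.

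HEK293 cells could contribute bound calmodulin or prior phosphorylation, yet those too would be reflected in the curves for these preparations. The sensor itself takes up some calmodulin, which would matter if 120 nM were the total, but both concentrations here are free. Saturating calcium keeps modest chelation by a compound from mimicking antagonism. HEPES, KCl and temperature are unchanged between titration and screen, and reading at equilibrium removes any concern about slower release from β.

Losing calmodulin should let each sensor close, bringing GFP nearer the dark acceptor and shortening its lifetime. The acceptor contributes almost no light, but a fluorescent or quenching compound could distort the GFP reading. That would affect either sensor, so it bears on individual hits without changing the choice.

I would put the α sensor into the screen and order the plates. Halving free calmodulin should shorten both lifetimes, with α moving about 1.9 times as far against similar noise. My one precaution would be to reread hits with the sensor in the absence of calmodulin, to catch compounds that alter its lifetime directly. Given the stated titrations, I am very confident in that choice.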